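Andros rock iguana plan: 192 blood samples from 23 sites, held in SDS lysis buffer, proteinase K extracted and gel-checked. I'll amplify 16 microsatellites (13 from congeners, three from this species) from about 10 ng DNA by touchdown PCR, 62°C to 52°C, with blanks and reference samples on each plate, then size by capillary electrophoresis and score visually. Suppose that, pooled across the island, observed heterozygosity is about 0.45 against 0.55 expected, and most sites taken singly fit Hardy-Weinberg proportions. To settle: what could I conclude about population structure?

Your pooled heterozygote deficit is 1 − 0.45/0.55, or about 0.18, so the question is whether the animals or the assay produced it. Microsatellite typing was developed with good DNA and primers matched to the species, and it relies on both alleles amplifying. Iguana red cells are nucleated and lysis buffer preserves DNA well, so dropout from 10 ng of gel-checked template should be negligible.

Primer matching is less certain, because thirteen loci come from congeners and could carry null alleles. However, explaining the whole deficit would take null frequencies of roughly 10% averaged over all loci. That is a lot for close relatives, and it would also depress heterozygosity within sites and leave repeatable blanks. A few affected loci are more plausible. With about eight animals per site, individual Hardy-Weinberg tests are weak, so check that within-site FIS, combined across sites, is near zero and that the pooled deficit is spread across loci.

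The likeliest reading is a Wahlund effect: Andros holds genetically differentiated groups, with roughly random mating locally. If FIS is near zero, FST should be roughly 0.18, which you should estimate directly. These figures alone don't give the number of populations or their boundaries, which need pairwise comparisons and clustering.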